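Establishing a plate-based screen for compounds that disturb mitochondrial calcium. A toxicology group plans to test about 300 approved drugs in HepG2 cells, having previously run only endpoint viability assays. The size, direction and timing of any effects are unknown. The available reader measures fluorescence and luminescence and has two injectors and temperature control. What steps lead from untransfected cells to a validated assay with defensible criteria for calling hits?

A good first choice is mitochondrially targeted aequorin, which suits an injector luminometer and avoids drug autofluorescence. Transfect HepG2 cells transiently to confirm targeting and responses, then make a stable pool and a cytosolic aequorin counterpart. Start with wild-type aequorin, switching to the lower-affinity mutant if responses consume most of the probe.

Seed about 30,000 cells per well in white, collagen-coated 96-well plates. The next day, load with 5 µM coelenterazine for one to two hours in the dark. At 37 °C, record ten seconds of baseline, inject ATP and read for a minute. Use the second injector for 100 µM digitonin with 10 mM calcium (final concentrations), discharging the remaining aequorin to calibrate each well. Titrate ATP from 1 to 300 µM and choose a roughly half-maximal dose so that both increases and decreases show.

Validate on three days with vehicle, 1 to 2 µM FCCP to suppress uptake, and MCU knockdown to confirm specificity. Aim for a vehicle CV below 15% and Z′ near or above 0.5, checking for edge effects and drift with reading order. Pilot about 20 drugs, inspecting whole traces before fixing the analysis window.

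Aequorin reports resting calcium poorly, so it can pass this validation yet miss the small rise from a slow ER leak. Also pilot the high-affinity sensor mito-R-GECO1 in black plates, reading before and for 30 minutes after drug addition, since an early rise may become a fall by then. Check responses for autofluorescence and matrix pH changes, and extend this readout to the library if it adds reproducible hits.

Screen at 10 µM in 0.1% DMSO after both 30 minutes and 24 hours, in three independent runs with shuffled positions and controls throughout each plate. Measure peak, area and decay. Define hits beforehand, for example as changes in either direction exceeding both three robust standard deviations of vehicle and 20% in at least two runs. Estimate the false positive rate from vehicle-only plates, and flag low total light, which suggests toxicity, reporter inhibition or earlier probe consumption.

Confirm hits with fresh compound in eight-point concentration curves, alongside viability, cytosolic aequorin and TMRM to identify cell death, upstream signalling effects and depolarisation. Compare potency with unbound clinical exposure. Use ratiometric imaging with 4mtD3cpv to compare resting levels after treatment, though it too can miss small, slow rises.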